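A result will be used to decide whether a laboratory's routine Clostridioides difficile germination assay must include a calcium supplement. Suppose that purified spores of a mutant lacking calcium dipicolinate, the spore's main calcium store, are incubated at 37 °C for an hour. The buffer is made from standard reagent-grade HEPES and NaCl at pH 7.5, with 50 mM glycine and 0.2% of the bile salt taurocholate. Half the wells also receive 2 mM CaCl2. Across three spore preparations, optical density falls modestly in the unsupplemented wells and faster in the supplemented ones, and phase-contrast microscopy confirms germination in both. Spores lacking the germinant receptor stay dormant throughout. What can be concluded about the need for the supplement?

The unsupplemented wells are unlikely to be free of calcium. If the buffer contains around 150 mM NaCl, or 9 g/L, an impurity of 0.002% would contribute about 4 µM. Taurocholate at 2 g/L could add 5 to 50 µM if it carried 0.01 to 0.1% calcium. Such traces might assist germination, so the result cannot establish that the process is independent of calcium. The laboratory's question, however, is whether calcium must be added. Those traces are some fortyfold or more below the 2 mM supplement, and they belong to the ordinary reagents being tested, so they do not undermine that decision.

The mutant differs from the spores used routinely, but the difference points in a reassuring direction. Normal spores hold roughly a tenth of their dry weight as calcium dipicolinate, amounting to a few tenths of a femtomole each. At a hundred million spores per millilitre, its release would supply tens of micromolar calcium, which can encourage neighbouring spores to germinate. The mutant lacks this contribution and is therefore a demanding test of whether the buffer suffices.

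A modest fall in optical density might reflect settling or spontaneous deterioration of the mutant spores. Settling would not turn spores phase-dark, however, and the receptor-deficient spores remain dormant, which argues against nonspecific damage by the medium. A small signal is also expected, because much of the usual fall comes from releasing the very store that these spores lack. Agreement across three preparations makes a peculiar batch unlikely. The faster fall with CaCl2 shows that added calcium accelerates the response, while the chloride it brings, only 4 mM, is too little to be a likely explanation.

The supplement is not required to obtain germination within an hour in this taurocholate and glycine buffer, although it increases the rate. That reading is well supported for the conditions tested and very likely extends to spores with normal calcium stores, so the routine assay can go ahead without added calcium.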